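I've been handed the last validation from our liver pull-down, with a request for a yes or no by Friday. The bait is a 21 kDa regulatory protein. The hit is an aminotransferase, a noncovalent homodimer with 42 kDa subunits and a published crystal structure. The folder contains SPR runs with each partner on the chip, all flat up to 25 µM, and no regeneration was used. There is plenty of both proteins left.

I need to split the dimer on the chip, see its immobilized signal halve, and offer the bait again. Everything in that folder tested paired subunits. If the bait caught loose ones in lysate by their dimerization face, neither run could have shown it.

I'll keep amine activation and density low, since a dimer anchored through both chains cannot shed one. Then I'll apply 10 mM glycine for 30–60 seconds, starting at pH 3 and going no further toward 2 than I must. If I load 600 RU, I want a plateau near 300 back in running buffer. The bait series, 0.05–25 µM, would then have a ceiling of 300 × 21/42 = 150 RU.

Could acid just create a sticky surface? I'll need an irrelevant analyte and an irrelevant pulsed ligand. The structure also lets me choose 15–20-residue peptides inside and outside the interface, screen them at 20 µM over immobilized bait, and titrate any binder.

With so little precedent, I can't guess the odds. Friday's answer is yes for specific, titratable binding, no for a silent halved surface, and unresolved if I can't verify dissociation.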